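Anyone transfecting primary blood vessel cells would assume that more DNA means more protein. It helps only inconsistently. The cells probably detect the plasmid as an intruder and suppress its gene, and temporarily blocking their immune signalling improves expression. The general point is that cells respond to the means we use to study them.

Now take a problem in plants.

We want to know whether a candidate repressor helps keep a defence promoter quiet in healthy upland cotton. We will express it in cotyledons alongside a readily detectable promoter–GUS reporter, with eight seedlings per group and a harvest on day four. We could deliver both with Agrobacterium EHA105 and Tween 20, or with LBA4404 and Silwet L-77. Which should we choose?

Notice that we are introducing something foreign and then asking about life without it. Whatever alarm the introduction raises gets recorded as ordinary behaviour.

Our intruder is the bacterium, and the alarm is wound-responsive transcription. That could drive the promoter hard enough to override a real repressor, and we would conclude that it does nothing. But the comparison has a limit. In vessel cells, calming the alarm gains you signal. In cotton, the gentler strains give you less, and we don't know why.

So you have to learn the trade. On the modest evidence available, LBA4404 produces about ten times as much GUS activity as GV3101, and four times as much as EHA105. Reach for it when detection is your problem. But it and Silwet each increase wound-responsive transcription, so today choose EHA105 with 0.01% Tween 20. Then measure the wound marker GhWRKY40 in inoculated and untreated seedlings to see how much disturbance remains.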